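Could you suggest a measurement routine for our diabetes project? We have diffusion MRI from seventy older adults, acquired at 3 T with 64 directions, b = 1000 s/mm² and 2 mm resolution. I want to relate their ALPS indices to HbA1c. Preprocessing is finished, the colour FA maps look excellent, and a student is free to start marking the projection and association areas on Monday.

A quick correlation could mistake differences in wiring for an effect of blood sugar. Transverse axons crossing either area boost Dxx, and hence ALPS, without visibly disturbing colour or FA. Before Monday, generate λ2/λ3 images (second eigenvalue divided by third) and darken the colour maps wherever values pass 1.8. Evidence for this number is limited, so pilot it: known crossings should vanish and coherent tracts remain. Have your student, unaware of HbA1c, mark 2 × 2 voxel boxes containing nothing darkened. Collect conventional placements separately and show both correlations, as darkening may discard perivascular signal too.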